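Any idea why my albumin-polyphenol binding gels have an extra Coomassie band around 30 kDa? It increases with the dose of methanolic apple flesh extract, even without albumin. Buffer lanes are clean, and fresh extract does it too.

It's probably an apple protein carried through the extraction. My best candidate is the thaumatin-like protein Mal d 2, a sturdy, abundant flesh protein of about 23 kDa that runs at 30 to 33 kDa when reduced. Even acidified 80% methanol extracts, spun clear, keep enough for a distinct Coomassie band. Its appearance without albumin rules out an albumin fragment.

Run extract alone with and without proteinase K, including a protease-only lane because that enzyme also runs near 30 kDa. Reduce and boil before digesting, as Mal d 2 resists proteolysis. Loss of the band confirms protein, and mass spectrometry of the untreated band would identify it. If it survives, try PVPP to check for phenolic material.

For the binding experiments, remove it with a methanol-compatible 10 kDa filter or C18 cleanup, since it could compete for polyphenols. Check that the band has gone and remeasure phenolics afterwards, as either method can lose procyanidins.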